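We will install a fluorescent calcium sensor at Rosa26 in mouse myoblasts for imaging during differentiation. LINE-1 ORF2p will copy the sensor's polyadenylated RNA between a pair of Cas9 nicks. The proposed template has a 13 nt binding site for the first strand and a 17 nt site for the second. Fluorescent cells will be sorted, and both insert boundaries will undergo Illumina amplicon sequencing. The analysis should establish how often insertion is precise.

Accuracy will be reported per junction as indel-free reads over all quality-passing reads, retaining off-size amplicons. Pooling would obscure the weaker first-strand junction, which may be only about 50% clean when its partner exceeds 95%. The likely cause is priming on the tail, since ORF2p prefers poly(A) and accepts mismatches. Sorting does not remove these products.

Before editing, we will add a version with both sites near 30 nt, anticipating roughly 80% clean first-strand reads at comparable efficiency. Sites of 50 nt may depress insertion. These expectations may not transfer to myoblasts, so independent replicates will test both designs.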